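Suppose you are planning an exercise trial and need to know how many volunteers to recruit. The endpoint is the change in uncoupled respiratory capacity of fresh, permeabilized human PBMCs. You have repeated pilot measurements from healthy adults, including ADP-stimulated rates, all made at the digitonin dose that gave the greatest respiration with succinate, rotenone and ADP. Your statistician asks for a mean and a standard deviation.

Before you send those numbers, ask whether they partly measure detergent injury. That titration is biphasic in PBMCs, and its summit is too much digitonin. Look for uncoupled capacity, E, sitting beneath ADP-stimulated capacity, P. In healthy cells they should roughly match.

So recalibrate first. Put at least 10 million cells in each 2 mL chamber and try single doses from 2 to 6 µg per million. Give digitonin, pyruvate and malate about 15 minutes. ADP, glutamate and succinate then give you P. Careful FCCP titration, without oligomycin, gives you E. Subtract from each whatever survives rotenone and antimycin A.

You want the dose where the two agree and both stay high. Go too low and ADP cannot get in, so you underestimate P. Go too high and you lose E, then both. Only one laboratory's evidence underlies this, so inspect your own curves.

Now repeat the pilot at that dose, with a fixed delay under 24 hours. Give your statistician the new mean and the standard deviation of within-person differences.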